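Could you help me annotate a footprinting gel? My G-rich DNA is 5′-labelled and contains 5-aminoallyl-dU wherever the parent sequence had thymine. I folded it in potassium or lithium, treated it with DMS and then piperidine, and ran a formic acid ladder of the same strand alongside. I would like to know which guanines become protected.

Start by adding every aminoallyl-dU (X) to your expected bands, reading the ladder as A+G+X and the DMS lanes as G+X. Unlike thymine, X cleaves in both reactions. If you expect gaps there, each X you pass going up a DMS lane shifts later assignments one guanine toward the 3′ end.

Match a recognisable cluster to your sequence, number outward, and assess protection only at true guanines. This behaviour is not widely documented, so check doubtful bands against the thymine parent, where the X bands should be absent.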